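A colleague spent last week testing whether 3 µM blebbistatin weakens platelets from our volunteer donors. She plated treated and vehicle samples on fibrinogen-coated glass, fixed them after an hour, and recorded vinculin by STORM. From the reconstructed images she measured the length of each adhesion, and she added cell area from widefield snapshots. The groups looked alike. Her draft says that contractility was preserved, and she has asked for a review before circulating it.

The dose is only 3 µM, where platelets pull much less but keep their adhesion length and area. Her conclusion therefore does not follow. She should reopen the localisation tables and apply DBSCAN inside adhesions, starting at 17 nm and 15 points. Mild inhibition should enlarge vinculin clusters and lower their density, meaning localisations divided by cluster area. Identically stained STED pairs should also show less actin intensity per bundle width and dimmer myosin IIA clusters. Support for these packing markers is still slim, so micropost measurements should confirm any weakening.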